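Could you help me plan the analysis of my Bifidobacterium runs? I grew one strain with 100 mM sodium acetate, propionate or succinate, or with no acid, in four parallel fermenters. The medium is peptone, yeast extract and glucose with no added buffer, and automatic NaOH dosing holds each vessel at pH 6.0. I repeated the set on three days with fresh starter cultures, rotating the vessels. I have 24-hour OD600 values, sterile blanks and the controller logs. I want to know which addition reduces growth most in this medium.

A direct comparison with your acid-free vessel will answer this. Such comparisons can mislead when pH is held by concentrated buffer, because a buffer that is harmless by itself can strengthen or reverse an acid's apparent effect. Your medium has no added buffer and its pH is held by titration, so that problem does not arise and you need no extra runs at different buffer levels.

1. Look through the logs to confirm that each vessel stayed near pH 6.0 and at its set temperature. Decide on any exclusions for equipment failure before comparing growth.

2. Subtract the matching sterile blank from each OD reading. Use readings within the instrument's linear range, and multiply by any dilution factor.

3. Check how much base each vessel received. If it diluted the culture appreciably, multiply OD by (starting volume + base volume) / starting volume.

4. Divide each corrected OD by that of the acid-free vessel from the same day. Percent inhibition is 100 × (1 − this ratio), and a negative value indicates stimulation.

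5. Fit an analysis of variance to corrected OD, with treatment as the factor and day as a block. You have three replicates per treatment, however many times each sample was read. Inspect the residuals, and use log OD if their spread grows with the mean.

6. Compare the treatments using Tukey's procedure, and report the differences with 95% confidence intervals. Leave two acids unranked if the interval for their difference includes zero.

7. Plot all three ratios for each acid with their mean, and give the medium, pH and reading time in the legend.

The addition with the lowest ratio reduces growth most, provided the comparisons separate it from the others. Describe the result as the effect of each sodium salt at 100 mM on 24-hour turbidity at pH 6.0.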